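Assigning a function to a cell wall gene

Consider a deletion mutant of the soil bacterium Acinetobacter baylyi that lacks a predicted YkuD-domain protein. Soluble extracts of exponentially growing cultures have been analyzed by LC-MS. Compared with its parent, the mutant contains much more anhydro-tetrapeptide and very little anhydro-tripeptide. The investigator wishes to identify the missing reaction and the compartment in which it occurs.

Before naming the enzyme, measure UDP-MurNAc-tetrapeptide, profile muramidase-digested sacculi, and compare both strains again with the importer gene ampG deleted. Turnover fragments inherit the wall's composition, so losing either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase can produce this shift. Precursor accumulation, together with a fragment difference that disappears without import, supports the carboxypeptidase. A wall depleted of 3-3 cross-links and tripeptide stems, together with a difference that persists, supports the transpeptidase. These patterns have not been widely tested across species, so look for agreement among all three measurements.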